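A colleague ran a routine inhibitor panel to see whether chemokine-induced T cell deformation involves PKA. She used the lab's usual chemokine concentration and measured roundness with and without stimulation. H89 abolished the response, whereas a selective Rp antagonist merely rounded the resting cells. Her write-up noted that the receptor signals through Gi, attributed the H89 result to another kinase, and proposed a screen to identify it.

The screen should wait for one more experiment. The rounding suggests that the antagonist enters cells and acts at resting cAMP levels. Because it must compete with cAMP, a strong stimulus could defeat it even if PKA drives the response. The appeal to Gi does not settle this. CXCL12 signals through Gi yet triggers an early cAMP rise in CEM T cells, mediated at least in part by calcium.

She should repeat the assay with the same amount of antagonist and a descending chemokine series that includes a third to a quarter of her usual dose. At a dose that still clearly deforms vehicle controls, she should ask whether the drug reduces the shape change, using drug-treated resting cells as its reference.

If it does, she should confirm with cell-permeant Ht31 and its inactive control, use biosensors to establish that cAMP and PKA activity rise before deformation, and present both doses. Support for this explanation comes largely from drug experiments in a single line, so she should also monitor PKA under the antagonist at her original dose. Deformation with PKA still switched off would justify the screen.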